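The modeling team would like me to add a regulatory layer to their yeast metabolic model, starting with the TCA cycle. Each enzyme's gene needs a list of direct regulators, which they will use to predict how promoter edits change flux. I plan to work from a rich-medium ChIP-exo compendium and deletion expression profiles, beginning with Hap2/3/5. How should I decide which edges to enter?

The natural first pass is to enter an edge wherever a peak and an expression change coincide. With a motif under the promoter peak, those edges are sound. But the model will read every omitted edge as no direct regulation, and ChIP-exo can drop something like a third of occupied Hap2/3/5 sites. I can't dismiss those as idle, since nearby genes rely on the complex about as often as where ChIP and footprinting agree.

So I'll tally recovery of targets established by independent means, to learn what a blank is worth. Then I'll check the missing ones, plus responsive TCA genes with motifs, against a second good ChIP dataset. That can fill most gaps, though a site absent twice could still be occupied.

Dependent genes with just a proximal CCAAT get provisional edges, since it isn't known how far a motif alone can be trusted. If established targets are still missing too, I'll request footprinting or motif mutations before marking any as indirect. Meanwhile, the provisional edges stay in, clearly flagged.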